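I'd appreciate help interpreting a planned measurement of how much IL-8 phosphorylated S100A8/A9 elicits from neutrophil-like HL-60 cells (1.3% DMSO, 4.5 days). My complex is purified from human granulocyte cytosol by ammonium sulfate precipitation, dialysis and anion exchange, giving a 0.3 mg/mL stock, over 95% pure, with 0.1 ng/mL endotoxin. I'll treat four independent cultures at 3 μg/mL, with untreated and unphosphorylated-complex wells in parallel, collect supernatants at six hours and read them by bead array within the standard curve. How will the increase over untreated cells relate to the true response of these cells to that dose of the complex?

I first ask what the treated wells receive besides the complex. Endotoxin is the obvious passenger, since it induces IL-8 and could cooperate with S100A8/A9 at TLR4. Untreated wells would not cancel it, and the unphosphorylated control would do so only if equally contaminated. But going from 0.3 mg/mL to 3 μg/mL is a hundredfold dilution, leaving 1 pg/mL. I would expect these cells to need roughly a hundred times that or more for appreciable secretion, so even synergy is an unlikely explanation for a clear response.

Next I wonder whether IL-8 from the source granulocytes could be carried into the assay. Resting granulocytes hold little, and this small, basic protein should separate from the complex on anion exchange. Any remainder is then diluted a hundredfold, so I expect it to be negligible. Basal secretion and residual DMSO effects are shared with the untreated wells and should subtract out.

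I therefore expect the increase over untreated cells to be a fair estimate of the true net IL-8 response to 3 μg/mL at six hours, with no substantial bias in either direction. The difference from the unphosphorylated-complex wells will tell you how much of that response depends on phosphorylation.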